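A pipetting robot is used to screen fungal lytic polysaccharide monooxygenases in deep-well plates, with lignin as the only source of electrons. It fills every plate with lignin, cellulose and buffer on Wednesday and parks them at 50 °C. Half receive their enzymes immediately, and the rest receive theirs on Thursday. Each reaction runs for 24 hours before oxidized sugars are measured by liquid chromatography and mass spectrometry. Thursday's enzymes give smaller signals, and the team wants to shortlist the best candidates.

**Are Thursday's enzymes weaker?**

They may not be. Keeping lignin and cellulose warm and wet for a day can itself lower product formation, although everything stays in the well.

**How should the robot be programmed?**

It should wet fresh lignin and dispense cellulose and enzyme in one pass, with the same short interval for every plate.

**Does the delay always matter?**

Findings are sparse and differ among labs, so test one enzyme in replicate parked and fresh wells, reacting equally long. Allow parking only if the blank-corrected ratio of parked to fresh signal is about one or higher.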